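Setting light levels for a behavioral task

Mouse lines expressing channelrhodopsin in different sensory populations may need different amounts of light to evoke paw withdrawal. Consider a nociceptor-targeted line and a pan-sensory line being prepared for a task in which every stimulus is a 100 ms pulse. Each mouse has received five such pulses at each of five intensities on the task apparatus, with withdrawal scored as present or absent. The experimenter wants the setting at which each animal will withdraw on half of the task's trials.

Use the ordinary threshold calculation. Waveform becomes a concern when similar pulse responses are taken to mean that two lines process sensory input alike. Abrupt light synchronizes afferents, so that broader claim calls for slow ramps too, with a comparison of latency variability within animals. Here the calibration pulse is the very stimulus the task will use, and nothing is being inferred about another time course.

For each mouse, tabulate withdrawals out of five at each intensity I. Fit a binomial logistic curve, p = 1/(1 + exp[−(a + bI)]), and take the 50% threshold as −a/b. If responses jump directly from none to all, sample additional intensities within that interval. If the tested levels do not bracket half responding, extend the range before estimating.

Keep the mounted source, spot size and floor unchanged between calibration and task. Five trials per level give only an approximate threshold, so confirm each setting with several more well-spaced pulses. Report the result in mW/mm² together with the pulse duration and spot diameter, and proceed with those settings.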